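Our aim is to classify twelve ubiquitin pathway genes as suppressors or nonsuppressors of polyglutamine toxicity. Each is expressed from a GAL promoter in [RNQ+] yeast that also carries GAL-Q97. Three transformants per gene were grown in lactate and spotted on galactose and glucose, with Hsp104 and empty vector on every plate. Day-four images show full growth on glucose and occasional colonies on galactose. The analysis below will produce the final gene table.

A table drawn up from these images alone could label real suppressors as inactive. When induction begins on the plate, Q97 aggregates before a co-induced gene has had much time to work, and even Hsp104 can produce only isolated colonies.

We will first count those colonies at matching dilutions. Their recurrence across a gene's transformants, with none or few for empty vector, will be recorded as supporting evidence. Such colonies probably arise as cells gradually lose Rnq1 seeds, although that explanation is not well established.

Classification will rest mainly on a new plating. Fresh transformants from a single stock will be grown in selective lactate, and an aliquot will be shifted to selective 2% galactose overnight. Shifted and unshifted cells will be adjusted to one density and spotted in tenfold series on both sugars. A suppressor must give consistent, continuous growth after the shift. The run is valid if Hsp104 does so and shifted empty vector remains inhibited. Otherwise we will change the preculture length. Final entries require retransformation and proof of continued Q97 expression.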